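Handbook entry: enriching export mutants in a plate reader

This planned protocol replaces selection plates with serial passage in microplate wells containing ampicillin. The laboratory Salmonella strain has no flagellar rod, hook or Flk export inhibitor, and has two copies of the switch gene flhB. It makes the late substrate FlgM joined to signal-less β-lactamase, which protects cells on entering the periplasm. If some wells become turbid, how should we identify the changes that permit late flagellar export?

Knock out the export-pore gene fliP in clones from each positive well, and measure resistance again. On agar, this strain yields secY mutants that survive without flagellar export, alongside true pore mutants. Turbidity cannot tell you which route the reporter took.

1. Streak each well and keep several clones, because a well can hold several lineages.
2. Grow each clone and its fliP deletion from small inocula, with and without ampicillin, to separate lost resistance from poor growth.
3. Shelve clones whose deletions still resist the drug, since they are nonflagellar. Sequence secY and the reporter's upstream junction, which can acquire a signal peptide.
4. Map and sequence the others, starting at flhBAE and fliE–fliR, to cover both switch and pore genes.

A new user might ask, "Is this certain to get me flagellar mutants out of liquid culture?"

No. The deletion disables flagellar export in broth too, but which class takes over during passage is unsettled, and the one you want could be lost. Freeze the first turbid passage and take your clones from that.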